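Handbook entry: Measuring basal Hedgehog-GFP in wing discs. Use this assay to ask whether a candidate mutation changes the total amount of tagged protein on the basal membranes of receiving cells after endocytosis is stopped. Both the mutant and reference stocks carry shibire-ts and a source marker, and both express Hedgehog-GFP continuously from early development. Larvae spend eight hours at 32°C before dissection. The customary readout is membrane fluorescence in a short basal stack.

Use the customary basal stack. Basal imaging misleads when the accumulation seen after long-term expression is used to locate newly made protein, since Hedgehog induced together with the block forms apically biased puncta without basal buildup. Here expression is continuous and the quantity wanted is the total basal pool, whatever its age. Basal accumulation is expected in these stocks, and timed induction is unnecessary.

1. Rear both stocks together and match their developmental stages, because duration of expression can affect the amount of protein present.
2. Shift larvae to 32°C for eight hours. Warm expressing larvae without shibire-ts alongside them, so that effects of the block can be separated from effects of temperature. Include a GFP-negative sample to measure background.
3. Dissect and fix promptly, keeping handling times equal. Dynamin can regain activity at room temperature.
4. Stain with phalloidin and for Patched. Cortical actin outlines the cells, and Patched helps identify internalized Hedgehog.
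5. Find the basal surface in a quick XZ view of the actin channel, then collect a short stack of fixed depth at about 0.5 µm spacing. Using actin avoids selecting planes for their GFP brightness.
6. Keep laser power and detector settings constant and avoid saturation, so that intensities can be compared.
7. Check the block in orthogonal views through a few discs. Receiving cells should lack cytoplasmic particles containing both Hedgehog-GFP and Patched.
8. Measure mean GFP intensity along cell outlines in a fixed-width band beside the source, and subtract background. Intensity is appropriate because continuous labelling cannot be counted reliably as particles.
9. Compare genotypes using one value per disc and one disc per larva, since neighbouring cells are not independent samples.

Report the result as basal accumulation of constitutively expressed Hedgehog-GFP after an eight-hour block. It describes a tagged, overexpressed protein in fixed tissue and does not establish how that protein arrived.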